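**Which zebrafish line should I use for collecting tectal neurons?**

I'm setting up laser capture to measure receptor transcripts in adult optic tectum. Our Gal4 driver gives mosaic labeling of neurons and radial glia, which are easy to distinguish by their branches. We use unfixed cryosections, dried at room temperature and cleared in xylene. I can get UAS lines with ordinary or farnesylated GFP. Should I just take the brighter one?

I would choose neither. Freezing and thawing damage membranes, and both forms of GFP can become undetectable with that preparation, however bright they look after fixation.

Look for a UAS line carrying ChR2-YFP or eNpHR3.0-YFP. You need no optogenetic stimulation. The opsin crosses the membrane several times and holds the fluorophore in place, so branches stay visible after dehydration. Read the construct map, since an intervening 2A or IRES leaves YFP soluble.

The tissue evidence is limited to mouse dentate gyrus, so test one unfixed fish brain. Section at 10–12 µm, dry for five minutes, dip for 30 seconds apiece in 75%, 95% and 100% ethanol, and finish with one minute of xylene. At 40×, see whether you can follow individual processes, aiming for about a tenth of cells labeled. Validate captured cells with neuronal and glial markers, and consider whether the opsin could alter your receptors' expression.

For experiments needing only cell bodies, try ordinary EGFP first, with fresh embedding and slides kept frozen until fast dehydration.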